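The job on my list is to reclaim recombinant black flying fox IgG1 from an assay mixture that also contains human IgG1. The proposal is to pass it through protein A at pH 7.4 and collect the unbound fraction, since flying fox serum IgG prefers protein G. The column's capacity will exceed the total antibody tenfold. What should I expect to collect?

Human antibody breaking through a saturated column is hardly a risk with that much resin. However, the separation assumes that one purified member will act like the crowd it came from. A crowd's average can cover very different affinities, so it promises nothing about that member. Here the serum average may reflect subclasses other than IgG1, although nobody has confirmed this. If my antibody binds, I will be saving buffer and leaving the product behind.

For this subclass the answer is known: recombinant black flying fox IgG1 is captured by protein A as well as protein G. I expect little antibody in the unbound fraction, and both species in a pH 3.0 eluate. Going by the actual Fc, neither resin offers a simple bind-or-pass separation. I will instead purify fresh bat IgG1 from its own CHO supernatant on protein A, eluting at pH 3.0 and neutralising promptly.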